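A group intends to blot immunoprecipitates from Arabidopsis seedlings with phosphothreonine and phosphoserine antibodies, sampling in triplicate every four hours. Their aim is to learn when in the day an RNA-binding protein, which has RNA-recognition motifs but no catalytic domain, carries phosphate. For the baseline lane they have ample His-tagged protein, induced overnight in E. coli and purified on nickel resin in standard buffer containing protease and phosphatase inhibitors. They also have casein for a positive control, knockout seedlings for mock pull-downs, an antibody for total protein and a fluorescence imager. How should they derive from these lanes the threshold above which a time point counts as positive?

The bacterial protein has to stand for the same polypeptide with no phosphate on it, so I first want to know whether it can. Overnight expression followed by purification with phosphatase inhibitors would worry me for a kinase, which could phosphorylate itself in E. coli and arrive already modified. This protein cannot do that, but it could still be a substrate for the host's enzymes. Its bacterial origin is therefore no guarantee of a blank, and any real phosphate would be subtracted from every plant sample as though it were background.

I cannot predict from its domains whether that happens. What has been found experimentally is that E. coli can phosphorylate a foreign non-kinase enough for these antibodies to detect it, and that the signal can partly survive phosphatase. The evidence establishes the possibility, but not its frequency.

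I would have the batch analysed for phosphopeptides by mass spectrometry before using it. Should any appear, I would exchange it into inhibitor-free buffer, dephosphorylate it with lambda phosphatase and verify their disappearance. A batch that passes can be run in triplicate across the immunoprecipitated amounts. For each antibody, the threshold is then its signal at matching total protein, plus the knockout background, plus three combined standard deviations, with casein serving only as a detection control. If phosphate persists, that lane cannot define zero, and they should compare mock-subtracted phospho-to-total ratios between times instead.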